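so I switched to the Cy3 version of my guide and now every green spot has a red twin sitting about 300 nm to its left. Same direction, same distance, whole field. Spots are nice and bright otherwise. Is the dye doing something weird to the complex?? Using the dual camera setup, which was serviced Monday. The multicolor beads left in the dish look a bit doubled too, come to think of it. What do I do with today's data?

The dye is almost certainly fine, and your two cameras are out of register, probably since Monday's service. Nothing happening to the complex could shift every spot in the same direction or double the beads. Today's data should be recoverable.

Before anyone adjusts the microscope, image those beads in both channels with the same objective, dichroic, binning and camera region you used today. Take z-stacks with 100 to 200 nm steps, covering a few dozen unsaturated beads across the field. Confirm that each bead is single in each channel and has the same 300 nm offset in the overlay. If beads are doubled within one channel, ask the facility to check the splitter optics, because registration won't fix that.

Then calculate the red-to-green transform from the beads and apply it to copies of today's images, using something like Fast4DReg in Fiji or Chromagnon. A simple translation may be enough, but an affine fit also handles slight rotation and magnification differences. Check for a z offset too. Test the correction on beads you left out of the fit, aiming for a lateral error below about 50 nm. Avoid fitting to your RNA spots, since that would force the colocalization you want to measure.

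If the alignment has already been changed, use the beads captured in today's images. Without any bead images, spot counts, intensities and tracking within each channel are still usable, but I would repeat any fine distance measurements between colors.

Tell the facility so they can realign the cameras and warn anyone who has used them since Monday, and check whether a saved software correction was reset. Until then, imaging both colors sequentially on one camera is a good workaround for slow-moving spots. A quick bead stack at the start of each session will cover you next time.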